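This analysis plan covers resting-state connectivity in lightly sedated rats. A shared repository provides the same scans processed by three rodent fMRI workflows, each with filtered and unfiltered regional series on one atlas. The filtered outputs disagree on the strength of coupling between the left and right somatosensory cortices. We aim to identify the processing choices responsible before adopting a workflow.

The filtering is known only from repository labels, and a labelled step may never have run. Ranking documented differences would miss that. We will therefore first compute each rat's maximum absolute difference between variants in every workflow, with zero indicating an inactive option. Spectra, calculated with each scan's repetition time, will show whether power falls above the stated cutoff. We will then filter all unfiltered series identically and compare paired gaps in arctanh(r) before and after. The change estimates the mismatch's share. Explanations for the remainder will be tested individually.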